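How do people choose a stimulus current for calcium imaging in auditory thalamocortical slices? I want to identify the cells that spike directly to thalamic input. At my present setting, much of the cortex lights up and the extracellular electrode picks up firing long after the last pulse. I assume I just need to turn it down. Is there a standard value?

Turning it down will probably lose your direct responders as well. You are describing UP states, network bursts that often take less current than short-latency spikes. The evidence is thin, so try a current series yourself.

Find a setting that triggers UP states every time in normal ACSF but never in high-divalent ACSF (4 mM CaCl₂ plus 4.2 mM MgCl₂, with phosphate and sulfate omitted). Around 50–100 μA is typical, but calibrate every slice. Make sure the switch hasn't altered the early field potential, then do your mapping in the high-divalent bath.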